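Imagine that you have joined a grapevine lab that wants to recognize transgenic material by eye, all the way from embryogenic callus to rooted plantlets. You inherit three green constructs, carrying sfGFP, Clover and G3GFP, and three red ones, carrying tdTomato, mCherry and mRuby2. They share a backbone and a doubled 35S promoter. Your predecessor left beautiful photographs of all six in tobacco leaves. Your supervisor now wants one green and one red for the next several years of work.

You will be tempted to pick the best photographs, but those tell you only that the constructs work. A protein can shine in tobacco, shine in callus, and then fade as cells differentiate. In cotton, G3GFP does just that, while sfGFP and Clover stay strong under the same promoter. We do not know why. That ranking is qualitative and rests on one cultivar, and G3GFP works in other crops, so you must find out what happens in grapevine.

First, choose provisional references. Take sfGFP or Clover for green and tdTomato for red. In cotton, tdTomato even turns tissue pink in white light, whereas mRuby2 is barely visible in embryos. For fusions, consider mCherry, which is dimmer than tdTomato but half its size.

Second, take each candidate through stable transformation and regeneration beside its reference, keeping the vector and promoter identical. Include an empty vector, and raise several independent lines so that one unlucky insertion cannot decide the matter.

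Third, and this matters most, measure after differentiation. Photograph callus, then embryos matched by stage, then leaves and roots. Hold your settings constant within each color, subtract the empty-vector background, and divide candidate brightness by reference brightness. Does that ratio sink across lines once embryos form? Then suspect the protein. Do both proteins fade? Then look into the promoter or the tissue. Please do not blame 35S just because it is weak in early zygotic embryos. The doubled version can be strong in four-month cotton somatic embryos.

Fourth, run PCR and a western blot on anything dim before you call it untransformed or silenced. An old leaf can hold more Clover than a young one and still look darker, possibly because of chlorophyll. If that happens, use young tissue or a red reporter.

Finally, when your vines yield offspring, confirm that fluorescence segregates with the transgene.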